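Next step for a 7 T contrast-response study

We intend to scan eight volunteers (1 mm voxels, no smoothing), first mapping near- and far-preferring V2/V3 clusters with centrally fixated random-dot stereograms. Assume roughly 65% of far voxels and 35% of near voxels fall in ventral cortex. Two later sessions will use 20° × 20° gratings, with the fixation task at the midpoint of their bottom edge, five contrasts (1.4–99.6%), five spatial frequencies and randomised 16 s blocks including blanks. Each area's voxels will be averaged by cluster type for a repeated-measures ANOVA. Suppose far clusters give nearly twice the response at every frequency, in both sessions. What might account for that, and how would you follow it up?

The comparison assumes that both cluster types receive the same stimulation. With fixation at the midpoint of the bottom edge, however, the grating lies entirely in the upper visual field, which is represented in ventral V2 and V3. Dorsal voxels, apart from those near the horizontal meridian or fovea, receive little direct drive and may even show negative BOLD responses.

The centrally fixated localiser selects voxels in both halves, so averaging dilutes the two cluster types unequally. If every stimulated voxel gives the same response R and the others give none, far clusters average 0.65R and near clusters 0.35R. The ratio is 1.86, which is nearly twofold without any difference in contrast sensitivity. Dorsal suppression would increase it. This factor would recur at every spatial frequency and in both sessions, and subtracting blanks would not cancel it.

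Unequal venous weighting could also scale responses across frequencies, but it would require a large, systematic vascular difference between cluster types. The known geometry already predicts the size of the effect.

The likeliest explanation is therefore that more of the far voxels were stimulated. The existing data should be reanalysed using only ventral voxels whose independently mapped receptive fields lie within the grating, matching near and far voxels for eccentricity and cortical depth. The difference should largely disappear. A direct follow-up would place the grating below fixation, where the pooled ratio should reverse to about 0.54, or centre it, where the ratio should approach one. Only a far advantage surviving at matched, stimulated locations would support a link to depth preference.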